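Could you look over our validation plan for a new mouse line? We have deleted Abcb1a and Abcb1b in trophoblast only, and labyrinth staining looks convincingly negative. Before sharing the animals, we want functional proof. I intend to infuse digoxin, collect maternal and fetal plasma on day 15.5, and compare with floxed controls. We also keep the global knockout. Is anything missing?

Your plan could make a perfect deletion look like a failure. Even without any P-gp, the fetal digoxin ratio barely rises. The pump occupies the apical membrane of the second syncytial layer, and a narrow molecule with low membrane permeability can probably enter that layer directly from the first through connexin26 channels. That route has not been confirmed by blocking it.

Make paclitaxel your substrate, since it is lipophilic and appears too wide for the channels. Move collection to day 17.5, when full deletion should give around a sevenfold rise, about twice the fold change available on your chosen day.

Begin with about 3 µg/h subcutaneously for 48 hours, establish that levels are steady, and use an assay reaching 0.2 ng/mL. Determine free fractions by equilibrium dialysis for each genotype, then divide free fetal by free maternal concentration.

Run the global knockouts in parallel as your benchmark for complete loss. Don't require the free ratio to reach one, because it stays below that even when P-gp is absent.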